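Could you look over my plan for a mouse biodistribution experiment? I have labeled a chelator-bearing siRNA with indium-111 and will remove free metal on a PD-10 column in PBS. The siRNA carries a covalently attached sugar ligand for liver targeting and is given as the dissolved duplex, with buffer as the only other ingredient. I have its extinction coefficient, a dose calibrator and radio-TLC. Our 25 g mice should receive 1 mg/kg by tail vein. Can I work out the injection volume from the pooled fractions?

Yes, you can dose from the pool.

Desalting needs extra care when siRNA is held in nanoparticles by attraction to a polycation. Those complexes can clump during PD-10 elution in PBS, possibly through resin contact and weakened charge repulsion. The resulting micron-sized aggregates can lodge in the lungs, so such preparations are passed through a 0.22 µm filter and measured again before dosing.

Your material is a dissolved duplex with no carrier. It contains no electrostatically assembled particles to clump, so the ordinary procedure applies.

1. Equilibrate the column with about 25 mL of sterile, nuclease-free PBS. Follow your usual sterility procedures for injectables throughout.
2. Load the reaction and elute with PBS, collecting fractions of about 0.2 mL.
3. Measure activity and absorbance at 260 nm. Combine the richest early fractions where the two peaks coincide, leaving out the later peak of small molecules.
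4. Run radio-TLC on the pool to confirm that it meets your radiochemical purity specification.
5. Obtain the molar siRNA concentration by dividing absorbance by the extinction coefficient and path length. Correct for any dilution and convert to mass using the molecular weight. Record the activity per milliliter and the time.
6. Divide the required mass by the concentration. A 25 g mouse at 1 mg/kg needs 25 µg, so a pool at 0.25 mg/mL would call for 100 µL. Confirm that your volume is permitted and holds enough activity to count.
7. Measure each syringe before and after injection, and keep an aliquot as a counting standard.

You do not need particle sizing or an extra step to remove aggregates. Revisit that decision if you later package this siRNA with a polycation.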